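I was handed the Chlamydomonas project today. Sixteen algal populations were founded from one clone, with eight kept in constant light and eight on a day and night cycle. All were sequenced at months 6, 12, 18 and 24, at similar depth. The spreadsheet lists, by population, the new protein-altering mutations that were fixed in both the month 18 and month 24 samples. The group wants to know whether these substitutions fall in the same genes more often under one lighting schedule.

Most people would collapse each population's mutations to a gene list and compare Jaccard similarity between schedules. Before I do that, I want to be sure what goes into the union.

That calculation can mislead when the lists hold everything ever called across a time series. Mutations glimpsed in one sample add mostly unshared genes, and a treatment rich in them appears less repeatable. Neither a frequency threshold nor a correction for chance overlap deals with that. With such lists, I would compare the results before and after requiring two detections per mutation.

Here, though, every entry was fixed at month 18 and still fixed at month 24. Each has two detections already, so the filtered and unfiltered lists would be identical. The ordinary calculation is the right one, and I will do it as follows.

1. I will reduce the spreadsheet to sixteen gene sets, counting a gene once per population however many substitutions it carries.
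2. I will compute J = |A∩B| / |A∪B| for the 28 pairs under constant light and the 28 under the cycle.
3. I will average within each schedule and take the difference as my effect size.
4. I will shuffle the schedule labels among the populations, keeping eight in each group, and recompute that difference 10,000 times. Each population contributes to seven pairs, so I cannot treat the pairwise values as independent observations.
5. I will report the two means, their difference and a P value based on how often shuffling gives a gap at least as large in either direction.

My write-up will say that the result concerns substitutions fixed by month 18, which is what the group asked about. I will not call every shared gene adaptive, since hitchhikers also fix. If the test is nonsignificant, I will say that we detected no difference, without claiming that the schedules are equally repeatable.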